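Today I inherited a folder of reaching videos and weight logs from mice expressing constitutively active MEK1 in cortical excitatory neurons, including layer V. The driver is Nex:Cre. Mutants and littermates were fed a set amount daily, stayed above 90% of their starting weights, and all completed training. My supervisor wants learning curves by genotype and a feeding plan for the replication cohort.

Reaching scores come from hungry mice working for food, so they reflect health as well as skill. That matters when Rbp4:Cre activates MEK1, because it also recombines in liver. Those animals have enlarged livers and may die on daily rations, so they need just a 2-4 hour fast before a 5-minute session.

My driver is Nex:Cre, which targets neurons and spares the liver. I will plot successes divided by attempts for each day, compare genotypes normally, and keep the same rations and routine monitoring for the replication.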